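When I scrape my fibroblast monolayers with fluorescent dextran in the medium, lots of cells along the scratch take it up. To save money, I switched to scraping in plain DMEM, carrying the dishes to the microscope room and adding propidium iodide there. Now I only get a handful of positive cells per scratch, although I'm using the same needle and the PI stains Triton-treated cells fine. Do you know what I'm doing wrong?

Your cells are almost certainly resealing on the way to the microscope. In DMEM, which contains calcium, fibroblasts repair their membranes within seconds to a minute or two. Dextran was present while the holes were open, whereas late PI only labels cells that failed to repair. Triton-treated cells never reseal, so they stain regardless.

Add PI before scraping, at around 10 to 20 µg/ml, wait two to five minutes, then rinse and image promptly. Comparing this with a dish given PI ten minutes after scraping should confirm the explanation.

Early PI also labels dead cells, usually more brightly, so add calcein AM afterwards to identify survivors. For longer tracking, go back to dextran and save money by scraping coverslips under a small drop.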